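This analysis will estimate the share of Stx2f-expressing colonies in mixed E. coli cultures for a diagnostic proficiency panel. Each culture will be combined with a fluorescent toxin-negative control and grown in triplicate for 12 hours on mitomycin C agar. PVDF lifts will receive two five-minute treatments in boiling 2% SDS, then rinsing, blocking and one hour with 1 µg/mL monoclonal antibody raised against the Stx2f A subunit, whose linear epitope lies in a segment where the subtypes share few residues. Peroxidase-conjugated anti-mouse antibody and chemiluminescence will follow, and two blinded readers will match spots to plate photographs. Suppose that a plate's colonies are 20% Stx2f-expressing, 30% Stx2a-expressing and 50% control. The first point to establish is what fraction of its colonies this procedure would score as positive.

A colony immunoblot relies on antigen reaching the membrane, staying there and remaining recognisable. Mitomycin C induces the prophages that carry Shiga toxin genes, increasing expression and release, and hot SDS lyses the transferred cells. Since the stated proportions describe colonies already on the plate, any effect of induction on survival does not alter this calculation.

The first concern is the boiling SDS. An antibody that needs folded toxin would lose its target, leaving true positives blank. This antibody, however, recognises a linear epitope on the A subunit, so it is being used much as in a Western blot, and unfolding should preserve or improve access. SDS may strip some protein from the PVDF, but it would have to remove nearly all the antigen from an induced colony to defeat chemiluminescent detection. Weaker spots are more likely than missing ones, and rinsing and blocking remove the detergent before the antibody is added.

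The second concern is recognition of Stx2a, which would raise the positive fraction from 20% to as much as 50%. The subtypes are related, but binding depends on the short stretch forming the epitope, and there they share few residues. Denaturation cannot supply the missing sequence. Cross-reaction strong enough to resemble a true spot is therefore unlikely at 1 µg/mL.

The control colonies should also stay dark. Their fluorescence requires excitation light, which is absent during chemiluminescence imaging, and boiling SDS inactivates both fluorescent proteins and bacterial enzymes that might act on the substrate.

The procedure should therefore score about 20% of all colonies as positive, corresponding to the Stx2f expressers, with the Stx2a and control colonies negative. If the added fluorescent control is excluded from the denominator, the same result is 20 out of 50, or 40% of the test culture's colonies.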